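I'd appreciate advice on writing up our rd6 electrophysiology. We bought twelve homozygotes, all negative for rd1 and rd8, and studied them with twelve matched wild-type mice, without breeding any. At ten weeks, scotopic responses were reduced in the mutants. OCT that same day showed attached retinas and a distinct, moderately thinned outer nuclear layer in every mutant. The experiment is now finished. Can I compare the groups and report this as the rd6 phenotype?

Yes, you can. Commercial rd6 animals can give misleading results when they are also homozygous for *Pde6b* rd10, an exon 13 allele that rd1 testing overlooks. Such mice lose their outer nuclear layer by six weeks. Every one of yours still had that layer at ten weeks, so this is not what reduced their responses, and with no breeding there are no future litters to protect. Average the two eyes within each mouse, compare amplitudes between groups as usual, and report the difference with its confidence interval alongside the scans.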